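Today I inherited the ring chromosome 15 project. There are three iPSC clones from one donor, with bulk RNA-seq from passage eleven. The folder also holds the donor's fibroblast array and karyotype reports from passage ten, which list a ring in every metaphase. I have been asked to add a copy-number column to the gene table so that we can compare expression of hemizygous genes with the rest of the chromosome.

First I need DNA from each clone's passage-eleven harvest, so I will search the freezer for spare pellets. Nothing in the folder tells me what those rings contained. They can lose large pieces after reprogramming and still be scored as rings, which makes even the previous passage's karyotypes insufficient.

If pellets exist, I will order SNP arrays and compare them with the donor's. My column will hold C = 2 × 2^L, where L is the segment's log2 ratio, calibrated against regions whose dosage I know. I will call one or two copies only within noise, leave intermediate values continuous and flag gains. I also need to check for trisomies elsewhere and for two entirely homozygous copies of chromosome 15, which would mean that the normal homologue has doubled and the ring is gone.

If nothing was saved, I must mark the donor labels provisional, since regrown cells would be a different sample. I could look for stretches of low expression with skewed alleles at donor-heterozygous SNPs, though that fallback is unvalidated. I won't build labels from expression levels, because our comparison would become circular.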